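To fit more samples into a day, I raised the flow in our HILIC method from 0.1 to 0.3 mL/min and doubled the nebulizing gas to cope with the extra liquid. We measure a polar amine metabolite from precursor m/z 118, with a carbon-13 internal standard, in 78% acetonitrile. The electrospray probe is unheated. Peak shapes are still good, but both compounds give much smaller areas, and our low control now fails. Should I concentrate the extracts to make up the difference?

An MRM peak reports only the fraction of a compound that arrives as the selected ion. In acetonitrile-rich eluent on an unheated probe, both of your changes can transfer an amine's signal into its acetonitrile adduct, 41 units higher. Concentrating the extracts would leave that signal uncollected.

Run on-column full scans with the old and new settings, then vary gas and LC flow separately, recording absolute intensities at m/z 118 and 159. Try strong drying, although it may not bring 118 back. If 159 still dominates, quantify from it, using skeletal fragments in preference to the less selective loss of acetonitrile. Move the internal standard to its adduct too, use area ratios and hold the source settings constant. If you must stay with 118, bring both flows back down.

Support for this approach is limited, and your metabolite may behave differently. Check that the two precursors agree on slopes, matrix factors and sample concentrations where both are measurable. Adopt the better one in matrix once your lowest level shows accuracy within ±20% and a CV of 20% or less.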